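What an experiment gives off can change its outcome, if nothing clears it away.

Consider a nickel-based glucose electrode whose readings sink with repeated use. The oxidised sugar possibly clings to the metal and obstructs it. A mildly negative voltage between scans helps preserve the signal.

Or consider breast cancer cells that hardly respond to estradiol after days in the same medium. Their secretions have probably piled up, muffling the hormone. A complete daily change makes the response clearer.

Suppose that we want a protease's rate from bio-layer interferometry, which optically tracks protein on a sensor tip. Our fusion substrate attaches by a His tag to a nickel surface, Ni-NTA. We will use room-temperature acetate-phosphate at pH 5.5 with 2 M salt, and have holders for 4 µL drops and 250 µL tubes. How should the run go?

Again something can be released, and its influence depends on whether it stays nearby. Acid lets uncut substrate slip off, and in a tube its escape makes the enzyme look too fast. But where the electrode and cells need clearing, this sensor profits from confinement. In a drop, net leakage essentially ceases, probably because tagged protein sticks again. Severed, tagless pieces still leave.

So use the tube for a one-minute wash after loading. Give the final, 30-second wash in a fresh drop, where the baseline should settle level. Then swap in 4 µL of protease and measure the initial slope, confirming that buffer alone stays nearly flat.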